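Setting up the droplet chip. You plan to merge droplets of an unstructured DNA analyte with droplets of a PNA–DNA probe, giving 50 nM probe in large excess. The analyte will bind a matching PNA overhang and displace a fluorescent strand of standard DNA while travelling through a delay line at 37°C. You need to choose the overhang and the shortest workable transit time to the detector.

Most people would try six bases and a brief delay, following room-temperature all-DNA practice.

1. Start with ten. In the sequence family behind this advice, rates keep climbing that far and only approach 10⁵ M⁻¹s⁻¹, presumably reflecting strong PNA–DNA pairs and the warmth.
2. Budget initially for 8–26 minutes, from 2.3/(rate constant × probe concentration), since unfinished droplets look dim.
3. Follow six, eight, ten and a blank off-chip until level, for at least an hour, because sequences vary.
4. Keep ten unless shorter is as fast, and size the line from the measured 90% time.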